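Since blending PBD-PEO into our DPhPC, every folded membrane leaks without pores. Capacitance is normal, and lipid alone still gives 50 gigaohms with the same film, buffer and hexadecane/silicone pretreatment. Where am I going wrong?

My best bet is the silicone oil in your pretreatment. Pure DPhPC seals with or without it, but it can make DPhPC/PBD-PEO hybrids leak. Your 50 GΩ control therefore clears the film, buffer and electronics, but not the oil, and normal capacitance only shows that a thin membrane of about the right area has formed.

I would work through these possibilities in order:

- The oil may be wrong for the polymer. It stays at the rim after the pentane evaporates, where it may disturb the seal or polymer packing, and refolding won't remove it. Clean the chamber and use a fresh film, since silicone is hard to remove. Pretreat with hexadecane alone at 4% v/v in pentane, with 1 to 2 µL per side, and allow about two minutes for evaporation.
- The polymer may not be properly dissolved. PEO is poorly soluble in pentane and hexane, so the blend can spread unevenly. Mix both components in chloroform, dry them, and redissolve at about 5 mg/mL. If the solution is hazy, include a little chloroform, provided your chamber tolerates it. Allow 15 minutes for evaporation before folding.
- There may be too much polymer, giving poor packing or leaky domain boundaries. Try 5, 10 and 25 mol%. Check your units too, because the polymer is heavier than the lipid, so a given mole percentage is a larger share by mass.
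- The polymer stock may be oxidised or carry surfactant-like impurities. Suspect this if even a few percent causes leaks, and try a fresh lot stored cold and dark under argon.

Sensitivity to the oil may vary with polymer length and blend ratio, so confirm it by folding your present blend several times with hexadecane alone, alongside a DPhPC control treated the same way. If the seal returns, the pretreatment was responsible, and you can use hexadecane alone for both from now on. If not, run the polymer series from freshly mixed stocks, making three membranes at each composition and measuring the slope between -100 and +100 mV.

If nothing seals, try a smaller aperture or a shorter PBD-PEO that better matches the lipid thickness. You needn't recover the full 50 GΩ, as a quiet, steady 10 GΩ is enough for most pore recordings.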